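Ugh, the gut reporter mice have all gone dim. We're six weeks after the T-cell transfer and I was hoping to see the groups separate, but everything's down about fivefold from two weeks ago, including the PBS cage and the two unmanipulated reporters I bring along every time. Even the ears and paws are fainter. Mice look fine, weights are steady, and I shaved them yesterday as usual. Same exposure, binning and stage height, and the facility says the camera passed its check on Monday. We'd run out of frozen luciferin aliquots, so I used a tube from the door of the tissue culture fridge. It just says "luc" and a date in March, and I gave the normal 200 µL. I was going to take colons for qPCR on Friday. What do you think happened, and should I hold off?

It's almost certainly that tube. Dimming in unmanipulated mice, ears and paws included, points to substrate, and the camera has passed its check. Luciferin degrades in solution in a fridge, and this could also be a dilute cell culture stock, or something else labeled "luc".

Keep Friday for now, and reimage first:

- Make fresh D-luciferin at 15 mg/mL in DPBS, filter it, and give your normal dose with the usual delay. If you have no powder, borrow some or a trusted frozen aliquot.
- Image the two unmanipulated reporters once the previous signal has cleared, ideally the next day. If they recover, rescan the cohort, provided your protocol allows the extra session.
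- For a quick check without mice, compare equal dilutions of old and fresh solution on luciferase-expressing cells. Don't inject any more from that tube.

If fresh substrate doesn't restore the signal, check stage warming and anesthesia, then take readings every few minutes for half an hour to see whether you're missing the peak.

Exclude the dim session rather than rescaling it, since a fivefold correction may not apply equally across tissues. Old luciferin shouldn't affect colon qPCR, so delay only if you need the final image and can't get it by Friday. With weights steady, a few days is reasonable. When you harvest, record colon weight and length and fix a piece for histology.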